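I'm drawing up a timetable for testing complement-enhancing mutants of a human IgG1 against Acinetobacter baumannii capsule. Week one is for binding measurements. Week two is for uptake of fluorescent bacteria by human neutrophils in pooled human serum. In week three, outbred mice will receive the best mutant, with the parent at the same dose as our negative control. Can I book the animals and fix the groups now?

Your timetable lets a test in one species decide what counts as inactive in another. Where activity comes from a molecule and its host together, inactivity belongs to that combination, and a change of host can bring a supposed blank to life.

In week two the antibodies will work with human complement, and in week three with mouse complement. A wild-type IgG1 against pneumococcal capsule can do almost nothing in human serum and still promote phagocytosis in mouse serum and protect mice. The switch of complement is the probable explanation, although the evidence is limited to one antibody and its variants. Should Acinetobacter follow suit, your negative control would be a treatment, and a good mutant might seem to have failed.

Order serum from your outbred stock now, and make it part of week two. Mouse serum works at just 2.5% with human neutrophils and pneumococci, so begin there, increasing it only if a positive control is barely above background. Titrate parent and mutants twofold from 8 µg/mL in both sera. Test every candidate in heat-inactivated portions of each (56°C, 30 minutes), which should remove any complement-dependent uptake. Fix the groups once you have chosen from the mouse curves. Book enough animals for an irrelevant IgG1 as the negative control, and for the parent at both the mutant's dose and about three times that.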